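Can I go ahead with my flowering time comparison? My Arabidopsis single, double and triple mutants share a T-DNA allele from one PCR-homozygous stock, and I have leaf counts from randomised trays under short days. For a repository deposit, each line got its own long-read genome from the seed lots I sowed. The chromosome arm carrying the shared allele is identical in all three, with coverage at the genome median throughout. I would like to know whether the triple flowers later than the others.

A hasty verdict that your comparison is confounded by the shared insertion would be wrong. That worry applies when one line's sequence stands in for its relatives, because a PCR-homozygous stock can pass different neighbouring rearrangements to different descendants. You have a separate genome for every line, from the seed actually used, and both structure and depth agree. There is no difference beside that insertion to explain your phenotype. Compare leaf counts as usual, with genotype as the factor and tray as a block, and report the differences with confidence intervals.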